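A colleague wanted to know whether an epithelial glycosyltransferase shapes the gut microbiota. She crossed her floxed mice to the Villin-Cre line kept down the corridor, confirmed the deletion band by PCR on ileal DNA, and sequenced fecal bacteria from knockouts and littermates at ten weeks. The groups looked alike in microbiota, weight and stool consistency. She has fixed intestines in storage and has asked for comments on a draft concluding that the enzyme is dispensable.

Borrowing the nearest driver and confirming deletion by PCR is common practice, but the band appears even when many crypts keep the gene. Those crypts go on making normal epithelium, whose secretions and absorption may hide a whole-animal defect.

Villin-Cre lines differ enough for this to matter. With floxed Lsd1, expect the constitutive Robine line, Tg(Vil1-cre)20Syr, to spare roughly a tenth to two-fifths of the epithelium and leave mice looking well. Complete deletion with JAX 021504 brings poor growth and diarrhea. Her conclusion therefore depends above all on how completely her driver deletes. I would ask her to do the following.

1. Look up the driver's allele or stock number.
2. Stain Swiss rolls of duodenum, jejunum, ileum and colon from several knockouts for the enzyme. Use stroma as the positive control if it expresses the protein, and control littermate tissue otherwise.
3. Divide positive crypts by crypts scored for each segment and mouse. Accept only values near zero, since no safe threshold is known.
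4. If patches recur, obtain JAX 021504. Cross it to fl/fl mice, then cross Cre-positive fl/+ offspring to fl/fl. Expect a quarter knockouts and a quarter Cre-negative fl/fl controls. Repeat the staining before expanding.
5. Weigh from two weeks of age, follow the stool, repeat the sequencing and count positive crypts again at the endpoint.
6. Cross-check in adults with separately validated Villin-CreERT2, giving both genotypes 2 mg of tamoxifen by gavage daily for five days. Allow at least four weeks for old Paneth cells to disappear. Adult loss may be milder than lifelong loss.

Compensation is an inference, other strain differences may contribute, and results vary among laboratories and floxed alleles. Her stored tissue is the quickest way to learn whether the concern applies here.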